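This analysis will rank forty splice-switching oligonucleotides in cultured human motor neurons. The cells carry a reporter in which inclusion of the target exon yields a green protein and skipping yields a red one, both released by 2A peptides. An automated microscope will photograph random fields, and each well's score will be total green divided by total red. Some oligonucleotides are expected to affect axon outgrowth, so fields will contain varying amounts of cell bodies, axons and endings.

Scores will come from a single compartment. Certain fly motor neuron reporters give different ratios in terminals and cell bodies despite 2A peptides. If that reflects transport and local translation of reporter transcripts, human axons might do something similar. Whole-field totals could then reward an oligonucleotide merely for changing outgrowth. Before any pooling, cell bodies and endings in a few cultures must agree, under matched, unsaturated settings, more closely than the differences we hope to rank. For this ranking, we will mask cell bodies in every well and report their green/red ratio.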